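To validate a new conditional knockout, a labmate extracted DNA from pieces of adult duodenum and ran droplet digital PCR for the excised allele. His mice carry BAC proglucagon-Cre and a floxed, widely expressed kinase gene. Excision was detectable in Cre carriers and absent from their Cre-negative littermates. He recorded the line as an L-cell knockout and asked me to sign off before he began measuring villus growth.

I could not approve that description yet. Digital PCR counts excised alleles precisely but cannot say which cells supplied them. Besides L cells, this driver hits a hormone-negative mesenchymal population that emerges in the villi after birth. It can apparently drive overgrowth when a tumour suppressor is removed, although its importance for other genes is unsettled.

I asked him to separate epithelium from stroma, check the purity of each fraction, and rerun the assay on both. He should also measure kinase expression in the corresponding control fractions.

To see the cells, he needs a permanent reporter in knockouts and controls at the phenotyping age, stained for GLP-1, vimentin and α-smooth muscle actin. Endocrine, neuronal and leukocyte markers would not identify them. He should survey many villus cores for labelled, hormone-negative spindle cells and calculate specificity as labelled GLP-1 cells divided by all labelled cells, including the lamina propria.

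If the stroma both expresses and excises the gene, any growth phenotype needs reproducing with an epithelium-restricted driver before he credits L cells.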